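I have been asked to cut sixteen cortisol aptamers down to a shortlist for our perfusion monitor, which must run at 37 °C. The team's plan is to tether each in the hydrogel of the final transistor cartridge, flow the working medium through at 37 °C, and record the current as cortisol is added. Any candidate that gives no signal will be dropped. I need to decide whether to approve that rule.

I should judge each candidate by its response on the final cartridge at 37 °C, and the plan already does so. I will use triplicate blanks, mid-range doses and near-saturating doses, with a nonbinding strand to show how much of any change is nonspecific.

Could we be throwing away something good? A cortisol aptamer in a transistor's hydrogel can be silent at one temperature, despite binding in solution, and respond at another. It can even respond in opposite directions when cool and warm. That would worry me if we were screening on an unheated bench for a heated instrument, or if we were free to choose the operating temperature.

But our monitor has to run at 37 °C, and the screen matches it in temperature, device and medium. A candidate that works beautifully at 20 °C is of no use to us. Calorimetry would not change my choice either, since binding without a signal gives the monitor nothing to read.

I will approve the rule, drop the silent candidates, and take the rest on to full calibration at 37 °C.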